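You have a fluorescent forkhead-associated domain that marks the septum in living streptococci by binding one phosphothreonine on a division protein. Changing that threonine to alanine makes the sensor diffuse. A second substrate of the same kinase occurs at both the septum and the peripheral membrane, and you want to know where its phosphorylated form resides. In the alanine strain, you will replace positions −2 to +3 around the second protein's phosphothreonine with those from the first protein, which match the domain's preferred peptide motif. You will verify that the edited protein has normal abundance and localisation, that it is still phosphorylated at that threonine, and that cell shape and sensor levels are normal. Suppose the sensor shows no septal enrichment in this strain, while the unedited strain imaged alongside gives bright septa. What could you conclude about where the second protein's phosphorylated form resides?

The planned checks remove several easy explanations for a dark septum. The edited protein is present, correctly placed and phosphorylated, and the sensor is expressed in cells of normal shape. Bright septa in the neighbouring strain show that the imaging works. Those septa, however, report the first protein, so they tell me nothing about whether the second could generate a visible signal.

What would that take? A streptococcus has a volume of roughly half a femtolitre, in which one micromolar is about 300 molecules. Suppose there are 1,000 sensors, and the first protein offers a comparable number of phosphorylated sites concentrated in a ring. With micromolar affinity, much of the sensor gathers there. If the second protein has 200 copies, a fifth of them phosphorylated, it can hold at most 40 sensors. Even with all 40 at the septum, 96 percent of the fluorescence remains elsewhere, in a cell only a few times wider than the microscope's resolution.

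Those figures are illustrative, but nothing I have measured excludes them. Normal abundance means normal for that protein, and detectable phosphorylation could mean a small fraction of its molecules. Nor does the graft guarantee equal binding. Six residues supply the preferred motif, but the surrounding fold or a partner protein may obstruct it, and weaker binding would reduce recruitment further.

A phosphorylated pool confined to the septum could therefore give exactly this image. So could a peripheral pool, whose signal would be spread over a larger area, or a pool shared between both places. A distinct membrane outline that vanished when the second protein's threonine was changed to alanine would be positive evidence for peripheral phosphorylation, but a lack of septal enrichment alone supplies no such evidence.

I would conclude only that the edited protein does not detectably concentrate this sensor at the septum under these conditions. I am confident that this falls short of excluding a septal pool, and I would report the location of the phosphorylated form as unresolved.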